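An immunologist would naturally assume that antibody to Ly6G removes just neutrophils. In an allergic mouse lung, however, eosinophils also display that marker and can vanish too, probably depleted directly. Their work gets attributed to the wrong cell.

Or take the surface profile used to purify glial progenitors from spinal cord. Apply it to embryonic rat dorsal forebrain and you collect mostly neurons, however strictly you sort. In both cases, specificity failed to travel with the marker.

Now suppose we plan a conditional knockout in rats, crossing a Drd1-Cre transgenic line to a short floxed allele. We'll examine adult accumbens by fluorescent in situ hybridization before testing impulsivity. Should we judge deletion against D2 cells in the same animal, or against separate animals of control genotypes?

Notice that we're trusting one promoter throughout development, when other lineages might use it. If D2 cells get caught, like those eosinophils, our reference is damaged and we overcredit D1 cells for the behaviour.

In mice, GENSAT Drd1-Cre can remove a floxed transcript from most accumbens shell D2 neurons, though the mechanism is unsettled. For rats that's only a suspicion, and separate animals will test it. Label both cell types, and measure each against Cre-negative littermates. Add a germline null if you can, because probes aimed at deleted exons can call a fifth of null cells positive. A selective line should leave D2 cells at Cre-negative levels and bring D1 cells down to the null.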